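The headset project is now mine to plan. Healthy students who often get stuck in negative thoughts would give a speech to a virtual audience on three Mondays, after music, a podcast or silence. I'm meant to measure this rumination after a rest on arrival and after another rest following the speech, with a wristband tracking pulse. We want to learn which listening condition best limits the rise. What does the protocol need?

Ordinarily I'd counterbalance and trust the pulse, but arousal can't vouch for rumination. When healthy young high ruminators repeat the Trier interview-and-arithmetic stressor after six weeks, pulse still climbs, while reliable rumination increases over a rest preceding control tasks and brain stimulation shrink from roughly 40% to almost none. If that carries over to headsets, my later Mondays would leave little rise to limit. I'll pilot repeat sessions, adding a rating just before each speech and checking both baselines every time. Unless the rise survives repetition, each student gets one condition and one speech.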